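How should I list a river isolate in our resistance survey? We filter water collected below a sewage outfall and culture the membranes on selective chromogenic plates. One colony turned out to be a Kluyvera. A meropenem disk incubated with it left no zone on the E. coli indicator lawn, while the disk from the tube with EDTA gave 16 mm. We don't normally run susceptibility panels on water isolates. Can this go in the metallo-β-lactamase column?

List it as unconfirmed for now. Your tube held hundreds of times the cell density of an MIC test, enough for weak hydrolysis to empty a disk, and Kluyvera commonly has a chromosomal class A enzyme. EDTA with meropenem might also suppress susceptible cells, which looks like enzyme inhibition. That explanation is inferred from very limited evidence in another genus, so check it directly.

Start with carbapenem and ceftazidime-avibactam MICs plus carbapenemase PCR. Resistance with a metallo-β-lactamase (MBL) gene supports your reading. Susceptibility with negative PCR only suggests a false positive, since producers of the MBL IMP-27 can look much the same.

In that case, rerun the assay with imipenem and imipenem-relebactam disks, including known serine and MBL producers. If relebactam brings the zone back while the MBL control stays unchanged, a serine enzyme is likely. There are no validated cutoffs for this comparison. Sequence the isolate if the answer remains unclear, and don't count it as negative until you have inhibitor or sequence evidence.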